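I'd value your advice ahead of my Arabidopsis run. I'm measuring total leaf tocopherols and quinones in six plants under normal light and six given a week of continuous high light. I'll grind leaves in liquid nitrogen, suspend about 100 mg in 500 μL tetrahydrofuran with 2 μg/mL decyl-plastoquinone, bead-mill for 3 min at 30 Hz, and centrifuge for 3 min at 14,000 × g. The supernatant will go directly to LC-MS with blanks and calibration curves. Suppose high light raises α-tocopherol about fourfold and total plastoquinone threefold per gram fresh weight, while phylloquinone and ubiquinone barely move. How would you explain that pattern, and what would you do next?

Direct solvent extraction relies on tissue that breaks easily, contains little fat and leaves the solvent able to dissolve very hydrophobic compounds. Arabidopsis leaves meet those conditions. Five volumes might seem sparse, but 100 mg contributes roughly 90 μL of water and at most a milligram or so of lipid, giving about 85% tetrahydrofuran with ample capacity. To create the pattern, recovery would have to differ three- to fourfold between treatments for plastoquinone while staying constant for the similarly hydrophobic ubiquinone, which is implausible.

The fresh weight basis also assumes comparable water content. High light can raise the dry matter fraction, but probably by tens of percent, and simple concentration would lift all four compounds together. Plastoquinol can also oxidize during handling, which would distort the redox ratio, but a total summed from separately calibrated oxidized and reduced forms is preserved.

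The pattern is therefore best read as real chloroplast acclimation. α-Tocopherol and plastoquinol scavenge singlet oxygen and limit lipid peroxidation, and both accumulate under sustained high light, with much of the extra material probably stored in plastoglobules. Phylloquinone is largely tied to photosystem I and ubiquinone to mitochondrial respiration, so neither need rise. The run can proceed as planned. The most useful next step is to locate the increase by measuring these lipids in separated thylakoid and plastoglobule fractions, supported by electron microscopy of plastoglobule size and number. A time course with Fv/Fm and lipid peroxidation in wild type and vte1 would then test the contribution of tocopherol and plastochromanol to protection.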